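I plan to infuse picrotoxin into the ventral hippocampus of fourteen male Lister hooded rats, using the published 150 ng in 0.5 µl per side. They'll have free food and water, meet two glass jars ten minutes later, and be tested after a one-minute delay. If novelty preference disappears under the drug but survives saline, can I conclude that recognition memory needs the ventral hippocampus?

You would be inferring memory from voluntary behaviour, while relying on someone else's judgement that the treatment leaves behaviour otherwise intact. Tolerability doesn't always travel between laboratories, and a disturbed animal may neither study an object nor show what it remembers. If your rats neglect the jars, you could overstate their memory loss by an unknown amount.

Your dose, though called subconvulsive, can cause wet dog shakes in most rats, occasional full seizures and reduced sample exploration. That can happen without aversive stress, and at 100 ng too. These effects aren't proven causes of lost preference, but they would be leading explanations. Other laboratories' results are mixed, so pilot the dose and lower it if signs appear.

Watch every rat from infusion through testing, and compare sampling times between treatments. Decide beforehand to exclude convulsions and exploration under 5 seconds in either phase, then ask whether the remaining deficit tracks milder signs.

To learn whether the region is needed, add counterbalanced muscimol at 250 ng, since disinhibition may disrupt connected areas. Those include the dorsal hippocampus, whose inactivation can impair recognition even at one minute. Unless the deficit persists without signs or reduced sampling, report impaired novelty preference and name both confounds.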